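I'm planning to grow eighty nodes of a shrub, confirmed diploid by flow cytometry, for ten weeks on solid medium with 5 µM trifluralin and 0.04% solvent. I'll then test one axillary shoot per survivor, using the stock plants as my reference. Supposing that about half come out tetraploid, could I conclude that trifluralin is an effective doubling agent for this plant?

Yes, after asking one question about your reference. Stock plants escape the procedure as well as the chemical, and a comparison like that lets an ingredient claim whatever its application causes. In chromosome doubling, nodes shaken for days in liquid with about 1% solvent can give tetraploids and mixoploids with no drug at all. The evidence is limited to one species, but it makes yields of a few percent ambiguous.

To overturn a conclusion, though, the background has to be comparable to the yield. Half your shoots would be far beyond it. Your nodes will also sit on agar with only a trace of solvent, under conditions where trifluralin can give yields of that order.

Take the result at face value. Report the treatment as effective, give tetraploid yield per starting node and per survivor, and list mixoploids separately.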